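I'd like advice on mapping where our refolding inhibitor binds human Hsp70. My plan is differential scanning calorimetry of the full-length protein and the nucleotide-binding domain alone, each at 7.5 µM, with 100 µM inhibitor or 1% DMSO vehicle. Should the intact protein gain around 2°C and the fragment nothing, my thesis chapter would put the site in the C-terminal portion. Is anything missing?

Add triplicate scans of both constructs with 100 µM CHAPS in the same buffer and DMSO. This detergent also lifts intact Hsp70's melting temperature by 1–2°C without moving the fragment, so your pattern alone can't locate a site. Findings vary among labs, so measure its shifts against vehicle yourself. A match leaves the location unresolved without disqualifying your inhibitor, while an absent or opposite shift keeps the C-terminal portion in contention. Then titrate both constructs by surface plasmon resonance. Claim the site only if binding saturates and requires that portion, or a structure places it there.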